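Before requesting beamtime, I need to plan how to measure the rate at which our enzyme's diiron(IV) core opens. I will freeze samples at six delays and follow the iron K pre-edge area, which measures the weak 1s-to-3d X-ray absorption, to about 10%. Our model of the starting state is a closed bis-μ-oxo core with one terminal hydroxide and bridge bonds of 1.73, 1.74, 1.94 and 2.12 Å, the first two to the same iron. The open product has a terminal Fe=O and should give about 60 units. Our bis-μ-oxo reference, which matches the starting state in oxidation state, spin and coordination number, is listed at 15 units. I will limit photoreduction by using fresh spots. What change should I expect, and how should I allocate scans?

The tempting estimate is a rise from 15 to 60 units, which would be easy to follow at 10% precision. That depends on the samples surviving and on the reference representing your starting state. Photoreduction could distort the areas, but fresh spots address it. Differences in oxidation state, spin or coordination number could spoil the comparison, but you have matched those.

That leaves geometry. Pre-edge intensity comes largely from 4p mixing into the 3d orbitals, which grows when short, covalent bonds are concentrated on one side of the iron. In your model, one iron has oxo bonds of 1.73 and 1.74 Å, necessarily cis because they belong to the same ring. From general knowledge, a terminal Fe(IV)=O is about 1.65 Å, while bridges in a symmetric diamond are nearer 1.8 Å. Your first iron therefore approaches a cis-dioxo site, and its two short bonds together could give as much intensity as one terminal oxo. The other iron, with unequal long bridges and presumably the hydroxide, is also distorted.

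A reference at only 15 units probably has a much more balanced core. If your model is right, the starting state may already be nearly as intense as the product. Bond lengths alone cannot fix the number, but suppose it is 50. The change would be 10 units against an uncertainty of about 8 on the difference, and six delays would give no useful rate. Even starting at 40, the whole reaction would span less than three such errors.

I would therefore expect a rise well short of 45 units, possibly too small to detect. I am fairly confident about the shortfall, though not its size. Spend your first scans equally on the starting state and the fully opened product, and scan the intermediate delays only if those endpoints differ by roughly 30 units or more. Base the rate measurement on a parallel iron-57 freeze-quench Mössbauer series, which has a better chance of separating the two species, and write the beamtime request around endpoint characterization.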